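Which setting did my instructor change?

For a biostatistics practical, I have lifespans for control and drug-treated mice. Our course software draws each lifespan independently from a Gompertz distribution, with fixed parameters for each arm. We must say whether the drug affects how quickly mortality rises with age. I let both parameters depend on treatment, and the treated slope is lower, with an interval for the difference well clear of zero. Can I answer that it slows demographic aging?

Yes, the ordinary reading is right here.

That conclusion would be premature for a single cohort of living mice. Real animals differ in frailty, and husbandry may shift when they die. A few extra early deaths can raise the fitted baseline and flatten the slope, so another cohort may show the same overall benefit with a very different split. Intervals from one cohort leave out that variation, which is why independent replication is needed.

Your lifespans, however, are independent draws from exactly the model you fitted, with parameters that stay fixed. A second run would differ only through sampling error. The two estimates are still correlated, but your standard errors already account for that because you fitted them jointly.

Go ahead and report the slope difference with its confidence interval. For each arm, give the baseline hazard a and the mortality doubling time ln(2)/b, where b is the slope. Conclude, with the usual statistical uncertainty, that the simulated drug slows demographic aging. You need no additional cohort.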